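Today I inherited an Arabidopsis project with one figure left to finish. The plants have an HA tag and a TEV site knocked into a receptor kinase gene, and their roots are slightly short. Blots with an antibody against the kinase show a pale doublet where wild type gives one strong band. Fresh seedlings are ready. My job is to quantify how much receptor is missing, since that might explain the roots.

Do I actually know that any is missing? Measuring these blots would assume that tagged and untagged receptor give equal signal. Even a tiny tag can split or smear a band and make normal abundance look deficient, and drawing a bigger box won't prove otherwise.

So I need both proteins in nearly the same form. I'll extract independent seedling batches, avoiding heat, SDS and cysteine-alkylating inhibitors. Half of each extract gets TEV and half gets buffer, side by side. Wild type gets both treatments too, so I can check that the enzyme leaves its signal alone. I'll extend digestion until the receptor loses HA and forms one band near the native position.

After denaturing, everything goes on one blot with the kinase antibody. I'll normalize the full band regions to loading and calculate knock-in over wild-type means for each treatment, with confidence intervals across batches.

The digested ratio is the abundance figure. If it stays low, receptor probably is missing. If it returns to one, the roots need another explanation. The precedent is only one protein, so I'll immunostain roots as well.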